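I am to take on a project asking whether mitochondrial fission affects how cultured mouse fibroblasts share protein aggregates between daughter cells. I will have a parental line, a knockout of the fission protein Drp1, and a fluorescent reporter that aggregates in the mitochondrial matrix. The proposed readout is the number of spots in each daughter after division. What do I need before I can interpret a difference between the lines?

I need to see mitochondrial shape. In BY4741 yeast expressing the matrix reporter mitoFluc, deleting Drp1's counterpart Dnm1 leaves aggregates in nets and lowers bud inheritance, while also deleting the fusion gene FZO1 gives tubules and inheritance above wild type. Whether fibroblasts behave similarly is unsettled, but if so, my knockout alone would mislead me.

I'll image aggregates with a mitochondrial marker first. If I see tubules, I'll use the knockout. If I see nets, I'll first try blocking fusion too, recheck shape, and report both lines, describing the second as losing fission and fusion together.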